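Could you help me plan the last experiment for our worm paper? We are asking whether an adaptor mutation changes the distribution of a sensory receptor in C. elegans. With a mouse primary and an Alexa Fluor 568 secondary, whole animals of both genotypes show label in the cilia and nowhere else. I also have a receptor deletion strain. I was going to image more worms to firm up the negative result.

Change the detection before adding worms. Cilia can fill despite faulty transport, and you cannot see depletion from dendrites or cell bodies that are already blank in wild type.

Follow your primary with biotinylated anti-mouse, avidin-biotin-peroxidase complex and fluorescent tyramide, washing between them. Start with 20 minutes of development, adjusting until wild-type cell bodies clearly outshine the deletion strain without the reaction levelling off. Process mutants identically and describe differences qualitatively, as amplification is nonlinear. Run your Alexa stain alongside to assess cilia and check whether amplification helps this receptor.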